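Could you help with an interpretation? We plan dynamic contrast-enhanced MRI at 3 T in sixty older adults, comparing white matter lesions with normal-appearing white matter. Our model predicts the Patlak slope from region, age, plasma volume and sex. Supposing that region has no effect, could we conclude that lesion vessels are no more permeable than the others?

You are asking about a wall by measuring the total that crosses it. Any such total depends on how much wall there is, and correcting for the volume enclosed won't settle that, since wide tubes hold more per unit of wall.

Your slope approximates permeability times vessel surface, and plasma volume (vp) is the enclosed volume. Lesions can have fewer, wider vessels, so vp may rise while surface falls. Your model could then credit vp with leakage that really comes from more permeable walls.

So no, a difference that vanishes after adjustment doesn't rule out leakier vessels. Labs disagree on whether lesion vp is higher or lower, so check yours and report it by region. Fit the model with and without vp, accounting for repeated measures, and give both contrasts with confidence intervals. To estimate permeability itself, divide the slope by a separate surface estimate.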